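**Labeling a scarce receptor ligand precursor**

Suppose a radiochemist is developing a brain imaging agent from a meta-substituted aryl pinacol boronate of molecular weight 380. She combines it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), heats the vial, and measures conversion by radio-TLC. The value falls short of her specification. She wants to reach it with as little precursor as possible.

Most chemists would first increase the boronate charge. Conversion often rises, which conceals the fact that reordering the additions might have sufficed. A brief period of contact between copper and fluoride alone can approximately double conversion from a small charge.

The fluoride is dried with 0.75 µmol tetrabutylammonium bicarbonate and dissolved in 200 µL n-butanol. About 4.9 mg of copper complex in 100 µL DMA is added, and **this mixture is stirred for 5 minutes at room temperature**. The boronate follows, at 7 µmol (2.66 mg) in 300 µL DMA. After 10–15 minutes of stirring at 110 °C, the reaction is cooled and quenched with 1 mL water. HPLC with authentic standards establishes product identity and separation from the protodeboronated arene, which may bind the same receptor.

Neither the mechanism nor the generality of the effect is settled, so each new substrate warrants replicates with and without the preliminary stir. Loading is optimized afterward, with the stir retained, by decreasing boronate and copper in parallel while the specification is still met.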